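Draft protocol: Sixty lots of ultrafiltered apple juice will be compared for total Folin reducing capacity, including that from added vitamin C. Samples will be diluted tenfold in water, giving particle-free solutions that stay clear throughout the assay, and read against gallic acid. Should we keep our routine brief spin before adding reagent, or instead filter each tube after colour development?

Comments: Folin's response to ascorbate is the familiar objection, but vitamin C is meant to count here.

More relevant is a cleanup preceding a claim about the entire sample, since any target it removes goes uncounted. Protein mappers risk this when they keep only a gradient's main peak and miss a labelled fragment near the top. With cloudy juice extracts, clearing before the reaction lowers Folin values, probably by removing compounds held on solids.

That requires solids, and these solutions have none. The spin will leave the reductants in solution, so keep the routine.

1. Dilute and spin as usual.
2. React samples, standards and blanks for equal times.
3. Read directly at 760 nm and report gallic acid equivalents.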